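A hasty reader sees a fast band in a DNA selection gel and concludes that the strands have cut themselves. Yet leftover salt can make intact strands fold tightly enough to run with the cut ones, exaggerating activity. Arriving at the expected position does not establish identity.

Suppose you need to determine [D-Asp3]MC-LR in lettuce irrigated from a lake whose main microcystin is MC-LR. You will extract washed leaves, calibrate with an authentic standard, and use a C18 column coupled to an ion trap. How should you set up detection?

Here too, relatives sharing a position could be counted as the target.

| DNA selection | Lettuce assay |
|---|---|
| Fast band | Peak at 981.5 |
| Cut strand | [D-Asp3]MC-LR |
| Folded strand | Coeluting isomer lacking an Adda backbone methyl |
| Inflated activity | Inflated concentration |

These isomers can accompany MC-LR and pass retention and generic-fragment checks, although their presence in lettuce is only a suspicion. Unlike folds, they cannot be removed by desalting and heating.

Distinguish them by where the methyl is missing. Quantify on 981.5 → 539.3 and qualify on 375.2, validating both on your trap. Ensure that [Dha7]MC-LR, which also yields 539.3, is separated. Then inspect real leaf extracts at 553.3, 361.2 and 585.3, where coincident peaks would indicate the Adda variants.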